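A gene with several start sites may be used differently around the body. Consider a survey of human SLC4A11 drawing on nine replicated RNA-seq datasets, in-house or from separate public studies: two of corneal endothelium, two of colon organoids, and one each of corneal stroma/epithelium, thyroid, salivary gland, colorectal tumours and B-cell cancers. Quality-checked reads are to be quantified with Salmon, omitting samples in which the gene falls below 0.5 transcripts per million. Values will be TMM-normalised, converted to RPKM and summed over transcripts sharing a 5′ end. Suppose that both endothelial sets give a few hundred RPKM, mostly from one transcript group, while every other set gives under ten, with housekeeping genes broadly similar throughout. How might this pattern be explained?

If this survey misled you despite stable housekeeping genes, the likeliest hidden cause would be that tissue and dataset are confounded. Library preparation, RNA quality and normalisation can shift individual genes without moving the housekeepers. But those effects are usually a few-fold, and you would need roughly thirtyfold or more, in both endothelial sets and none of the other seven. A global scaling error that large would also show in the housekeeping genes. Omitting samples below 0.5 TPM raises the low tissues' averages, so it narrows the contrast.

The transcript assignment is less secure. Salmon distinguishes these groups using the few reads unique to their 5′ ends, so poor 5′ coverage or a missing annotated start could misallocate reads. That could alter the proportions, though it would scarcely affect the gene total. Coverage and junction reads at the first exons would show whether the dominant group is well supported.

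The likeliest explanation is real, strong enrichment of SLC4A11 in corneal endothelium, driven mainly by one start site whose promoter is especially active in those cells. This fits the protein's role in endothelial ion and fluid transport, and the endothelial dystrophy caused by its loss. Transcript stability could contribute, and bulk thyroid or salivary samples could dilute a small population of expressing cells, but the enrichment among the sampled tissues stands. If you need the exact start position, 5′ RACE would establish it.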